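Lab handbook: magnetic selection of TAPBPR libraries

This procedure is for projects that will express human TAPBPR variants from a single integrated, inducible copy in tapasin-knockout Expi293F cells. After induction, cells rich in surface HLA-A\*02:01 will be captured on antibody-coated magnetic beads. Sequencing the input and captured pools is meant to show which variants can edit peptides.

1. Build the library as TAPBPR luminal domains fused to the HLA-G transmembrane domain. This choice matters most. Overexpressed intracellular TAPBPR restores surface HLA in these cells even with TN6, which disrupts binding to folded MHC-I, so beads could collect defective editors. The overexpressed fusion rescues as wild type but not as TN6.
2. Make empty-vector, wild-type fusion and TN6 fusion lines first. A single copy may change expression, so check that wild type rescues and TN6 does not at matched expression, and that bead recovery reflects this. Rely on purified-protein exchange until these controls separate.
3. Select the library and divide each variant's captured frequency by its input frequency, which corrects for starting abundance. Compare these ratios with those of both fusion controls.
4. Measure total and surface TAPBPR for variants you follow up, because poor expression can resemble inactivity.
5. Purify candidate ectodomains and measure fluorescent peptide loading, since capture reports editing only indirectly. Accept as editors those that accelerate exchange.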